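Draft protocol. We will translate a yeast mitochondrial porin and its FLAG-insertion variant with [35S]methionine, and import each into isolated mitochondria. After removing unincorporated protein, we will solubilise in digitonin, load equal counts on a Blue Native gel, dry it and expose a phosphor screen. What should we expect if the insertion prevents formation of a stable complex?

Comments. Poorer translation of the variant won't mislead you, because you load equal counts.

Reading a vanished band does recall assays in which a target's reactive sites are out of reach: the channel TMC1 labels poorly at the cell surface, probably because its lysines are inaccessible. Likewise, antiserum and anti-tag antibody can each miss an assembled porin, which is why native immunoblots need both, plus a functional assay.

That failure requires a probe that has to bind. Your label is built into the chain and registers however the subunits pack. Expect counts to move from the large complex to smaller species.

1. Run both samples side by side as drafted.
2. Expose below saturation.
3. Compare the fraction of each lane's counts in the full-size band.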